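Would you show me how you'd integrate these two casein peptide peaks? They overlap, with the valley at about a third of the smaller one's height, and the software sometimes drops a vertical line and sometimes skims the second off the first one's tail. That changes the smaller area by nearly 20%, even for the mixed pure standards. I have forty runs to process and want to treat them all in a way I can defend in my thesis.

I'd use a perpendicular drop for all forty runs. Draw one baseline from the flat region before the first peak to the flat region after the second, then drop a vertical from the lowest point of the valley to that line. Don't pull the baseline up to the valley, which cuts real area from both peaks.

With a valley that low, the drop is usually the better approximation. Skimming suits a small rider on a much larger tail, roughly under a tenth of the parent's height, and otherwise tends to underestimate it. Your pair probably sits near the software's skim threshold, which would explain the switching. Disable skimming across that window, or force a drop with a timed event, and reprocess everything with one saved method.

To defend the choice, inject each pure standard alone, then mixtures at those same concentrations, in triplicate. Cover the lowest, typical and highest peak ratios in your samples, because the error depends on the ratio. The solo injections tell you what each area should be, so you can calculate the bias for both drop and skim. Set your limit beforehand, say 5%.

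If the first peak's tail inflates the smaller area beyond that, try peak height, which overlap often affects less, or an exponential skim if the standards show it is more accurate. Treat calibrants and samples identically. If you have MS data and the masses differ, extracted ion chromatograms avoid the split altogether. I'd only rerun, with about half the gradient slope around the pair, if none of these passes.

Once checked, your methods could read: "Partially resolved peaks were integrated by perpendicular drop to a common baseline using fixed parameters, and bias was assessed against individually injected standards." Put one annotated chromatogram and the comparison in an appendix, inspect all forty baselines, and record the reason for any manual correction.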